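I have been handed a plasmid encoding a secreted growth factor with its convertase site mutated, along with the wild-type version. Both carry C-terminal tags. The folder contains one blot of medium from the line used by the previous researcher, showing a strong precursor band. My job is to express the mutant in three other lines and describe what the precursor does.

What does that blot actually tell me? The mutant resists the proteases of one line. My three lines may cut it elsewhere, and I would then credit the precursor with the mature factor's effects. GDF15 R193A is the warning I remember, since it still gives mature-sized protein in Caco-2, possibly through an untested motif at residues 209–212. I don't know how common that is, so I need to look.

First I'll search the entire precursor, mature domain included, for arginine pairs with two residues between them. I'll size possible fragments at 0.11 kDa per residue plus tags and glycans, noting which keep the tag.

The essential work is transfecting empty vector, wild type and mutant into all three lines and the original one. I'll run reduced conditioned medium, since lysates can miss cleavage. Within each line I'll compare mature/(mature + precursor) between constructs, remembering that matrix-bound precursor can inflate it.

Only lines with negligible mature protein go forward. For the others, I'll need a replacement host or a new construct.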